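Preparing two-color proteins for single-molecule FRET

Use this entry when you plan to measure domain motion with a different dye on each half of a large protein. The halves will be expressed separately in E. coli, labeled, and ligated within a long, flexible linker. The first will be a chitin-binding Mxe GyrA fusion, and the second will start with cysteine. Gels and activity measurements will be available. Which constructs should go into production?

Settle the junction in a dye-free pilot. Cleavage tables favor Lys, Arg and Gln, but these often forfeit about half the fusion before lysis, while the low-ranked Gly supplies fragment in good yield. That knowledge comes from flexible junctions in one multidomain protein. Outcomes differ from lab to lab, so verify it for each target.

1. **Make fusions at several linker sites.** A change of position can shrink the loss from roughly half to a tenth.
2. **Include Gly where the linker allows, with native controls for substitutions.** Gly itself has not been shown to prevent early cleavage, and the paired constructs separate residue from site.
3. **Express for 6 hours at 25 °C and run a gel.** Free intein reveals material already lost. Inspect any Ssp DnaB partner fusion as well, because its loss ranges from none to complete with the site.
4. **Move a leaky GyrA junction, or try 18 °C.** Judge by intact fusion per liter, since the lower temperature seems to reduce both cleavage and production.
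5. **Load chitin without thiols.** Thiols would release the fragment during loading and washing.
6. **Cleave at room temperature for over 12 hours in 200 mM MESNA, 500 mM HEPES, pH 7.4.** Check the beads afterward, because abundant uncleaved fusion calls for trying another residue.
7. **Ligate in that buffer at 0.6–1.5 mM thioester and 0.2–0.3 mM partner.** Match concentrations so that they do not distort the ranking.
8. **If joining stays poor and both split Npu DnaE fusions are soluble, use in vitro trans-splicing.** Expect 70–80% at about 0.1 mM each, in exchange for seven altered linker residues.
9. **Assay every product.** A linker change could disturb the function you want to observe.

Send the pair giving the most functional ligated protein per liter into production and dye labeling.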